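Skimming, I'd have taken a falling LysoTracker Deep Red signal in drug-treated tumour spheroids to mean less cell stress, since these dyes are known as stress markers. But it labels the living outer layers of each ball of cells. The total drops because there is less viable tissue to stain.

Maps of Neanderthal ancestry set a similar trap. At fine scales, some show more ancestry where chromosomes seldom recombine, as though selection had favoured it. Probably the inherited segments there are just longer and easier to find.

In both, a number read as one property also answers to another, whether bulk or length. Now for my own job.

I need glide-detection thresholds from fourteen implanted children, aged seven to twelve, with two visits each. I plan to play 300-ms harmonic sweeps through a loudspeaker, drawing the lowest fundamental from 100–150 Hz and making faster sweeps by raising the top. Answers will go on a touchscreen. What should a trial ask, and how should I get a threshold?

I can't change rate here without also changing height, so any answer swayed by height will contaminate my curve. Height is my tissue bulk or segment length, and "up" responses would be my fluorescence or ancestry. Listeners are known to call high sounds "up", and roving the base doesn't stop them. My steepest falls would attract wrong answers, and I'd underrate hearing where it should be best.

Unlike the geneticists, I build my material, so I can equalise the nuisance beforehand. I'll play a reference, then a copy and a reversal in random order, with 300-ms gaps and exactly the same frequency range. The child will pick the odd one.

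Implanted children average near 2.5 octaves/s, on limited evidence, so I'll give practice at 11 and shuffle doubling rates from 0.17 to 11. Since many plateau well below perfect, I'll fit each direction with a loose lapse prior of 0 ± 30%, and report the rate at d′ = 0.77.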